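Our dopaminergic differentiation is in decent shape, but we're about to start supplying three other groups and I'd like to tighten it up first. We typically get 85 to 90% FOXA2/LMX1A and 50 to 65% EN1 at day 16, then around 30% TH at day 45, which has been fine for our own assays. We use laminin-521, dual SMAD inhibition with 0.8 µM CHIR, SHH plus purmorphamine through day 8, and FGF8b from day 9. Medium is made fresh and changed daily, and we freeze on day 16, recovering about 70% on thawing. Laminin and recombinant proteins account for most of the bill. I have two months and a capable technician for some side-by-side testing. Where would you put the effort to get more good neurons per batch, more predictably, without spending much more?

I'd put most of the effort into getting EN1 consistently to 65% or above. Your floor plate induction is already good, and caudal identity better predicts dopamine yield.

1. Spend the first three weeks on patterning. Compare 0.7, 0.8 and 0.9 µM CHIR at two seeding densities, standardising starting confluence. At your current settings, also try continuing purmorphamine to day 16, still stopping the costly SHH on day 8. Early withdrawal can limit EN1 even when FOXA2/LMX1A is high. The gain is uncertain from your starting level, so check by counting EN1/LMX1A double-positive cells. Include a separate CHIR boost arm, rising to about 3 µM from day 4 to 9, which can raise EN1 but depends on line and medium. Reject conditions that lose OTX2 or FOXA2, or gain HOXA2.
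2. Meanwhile, test maturation using existing vials. Try two plating densities with BDNF and GDNF at 20 ng/mL, 200 µM ascorbate, 0.5 mM dibutyryl cAMP and 10 µM DAPT, if you don't already use them.
3. Try for cheap gains at thawing with 10 µM Y-27632 and minimal time in DMSO. Count at 24 hours, and move on if recovery is still 70%.
4. Offset the cost by testing half the laminin and, separately, half the SHH. Leave FGF8b alone for now.

Confirm the best condition against your current process in three independent runs, starting by week three if you want day 45 data near your deadline. Judge on TH/FOXA2 neurons per starting cell, and keep the current recipe unless the gain repeats.

Then supply everyone from large, tested frozen lots, with release limits such as 85% FOXA2/LMX1A and 55% EN1. Send each group a practice vial and your thawing protocol first, since their handling could outweigh your improvements.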